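Does an overall measurement describe every part?

Yeast researchers average DNA packaging across a catalogue of unstable transcripts. A mild dip at transcript ends looks like a shared trait, but comes mainly from a minority of entries, possibly misclassified stable transcripts.

In blood-vessel cells, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane. Whole-cell assays miss this because active Rho elsewhere swamps the local change.

Each time, pooling disguises something confined to one part.

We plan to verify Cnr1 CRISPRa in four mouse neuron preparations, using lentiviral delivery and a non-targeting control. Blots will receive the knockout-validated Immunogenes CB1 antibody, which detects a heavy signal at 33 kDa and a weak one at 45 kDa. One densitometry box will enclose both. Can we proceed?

That box pools separable components, so a rise in one could look slight and general.

- The box matches the catalogue average and whole-cell assay.
- The 45 kDa band matches the minority entries and bottom membrane.
- The 33 kDa band matches everything else, and could make activation seem ineffective.

Draw two boxes. The faint band can rise two- to fivefold while the dominant one holds steady, since disappearing in a knockout doesn't guarantee tracking expression. Reports are mixed, so test this yourself. Preselect the 45 kDa readout, verify both bands' linearity with lysate dilutions, and compare each with its own control. Unlike doubtful catalogue entries, neither band should be set aside: report both.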